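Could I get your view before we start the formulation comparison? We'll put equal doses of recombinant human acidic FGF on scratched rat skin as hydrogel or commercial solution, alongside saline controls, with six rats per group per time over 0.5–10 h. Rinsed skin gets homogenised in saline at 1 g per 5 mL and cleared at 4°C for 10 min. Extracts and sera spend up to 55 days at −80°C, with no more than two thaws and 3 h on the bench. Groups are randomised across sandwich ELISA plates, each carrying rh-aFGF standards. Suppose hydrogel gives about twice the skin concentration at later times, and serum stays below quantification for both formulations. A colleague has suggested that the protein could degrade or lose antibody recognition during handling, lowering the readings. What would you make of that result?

Let's start with what handling would have to do. Acidic FGF is only marginally stable, and our samples face proteases and storage that fresh standards escape, so absolute concentrations could read low. But if both arms lose 30%, our ratio is still two. To create that difference, solution samples would have to retain only half as much of their signal as hydrogel samples. With storage at −80°C and the same limits on thawing and bench time, that is unlikely. Gel ingredients could protect the protein selectively, but rinsing and dilution leave us with largely the same skin extract in both arms. Similar early readings would further argue against a fixed recovery difference.

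Next, we ask whether rinsing treats both arms equally. Gel may cling to scratches, although it would have to supply half the hydrogel signal after rinsing to explain the whole gap. Some contribution is plausible, and would matter for a claim of deeper penetration, but protein that stays through a rinse is still retained at the site. Our saline controls show how much endogenous rat FGF to subtract.

For serum, we have no ratio to cancel losses. Modest degradation could push a borderline value below quantification, but hiding substantial exposure would require nearly complete loss, which is unlikely under these conditions.

We should therefore read the result as about twice as much extractable, immunoreactive aFGF retained in treated skin at later times with hydrogel, with no quantifiable systemic exposure from either formulation. That doesn't establish zero absorption or biological activity, but handling loss is a poor explanation for it, and we can proceed.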